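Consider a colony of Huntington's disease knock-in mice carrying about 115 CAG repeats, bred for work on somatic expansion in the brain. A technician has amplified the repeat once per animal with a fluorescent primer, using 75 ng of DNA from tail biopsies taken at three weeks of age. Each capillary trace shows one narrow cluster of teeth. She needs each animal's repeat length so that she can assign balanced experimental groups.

One reaction per mouse is enough here. Independent replicate PCRs become necessary when measuring local peaks in a broad, expanded distribution, as in aged brain, where peaks shift between reactions, possibly because few long templates amplify. These samples come from young tails, and each gives one narrow cluster, so nearly all templates are about the same length. Size the tallest tooth against the ladder, convert it to repeat units with the usual calibration, and assign the groups. Treat the neighboring teeth as ordinary stutter.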